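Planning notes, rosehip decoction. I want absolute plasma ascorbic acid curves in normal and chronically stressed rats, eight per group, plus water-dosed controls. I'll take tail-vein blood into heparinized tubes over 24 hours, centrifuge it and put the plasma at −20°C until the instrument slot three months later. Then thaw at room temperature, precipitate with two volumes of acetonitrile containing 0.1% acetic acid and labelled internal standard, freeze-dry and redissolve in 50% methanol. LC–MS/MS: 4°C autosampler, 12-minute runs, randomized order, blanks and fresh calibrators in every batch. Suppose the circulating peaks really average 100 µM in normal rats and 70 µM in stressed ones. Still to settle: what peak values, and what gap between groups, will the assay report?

My calibrators will be fresh, whereas my samples will have spent three months as untreated plasma at −20°C. That matters for ascorbate, which oxidizes to dehydroascorbic acid and then hydrolyses irreversibly to diketogulonate. Heparin doesn't sequester the catalytic metals, and −20°C doesn't stop the chemistry. I'd need losses below roughly 15% for useful absolute values, but I expect to lose most of the analyte, with more going during the thaw. The labelled standard corrects only for losses after I add it, and the acid and cold autosampler also come too late. Every batch could therefore look fine.

Would the loss at least cancel between groups? If both retained an illustrative 10%, I'd read 10 and 7 µM, preserving the ratio but shrinking the 30 µM gap to 3 µM. Even that assumes equal survival, which depends on haemolysis from tail bleeding, free iron and other antioxidants. Those vary between tubes and may vary with stress, and after extensive decay, small differences in rate produce large differences in what remains.

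So I expect peaks far below 100 and 70 µM, roughly in the low micromolar range or below quantification, with a compressed, erratic or absent gap. I can't predict exact values or rescue them with a reducing agent afterwards. Instead, I'll chill and spin the blood promptly, immediately mix the plasma with an equal volume of cold 10% metaphosphoric acid containing EDTA and labelled standard, and store the supernatant at −80°C. I'll match the calibrators to that extract, check its LC–MS compatibility and store QCs alongside the samples.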